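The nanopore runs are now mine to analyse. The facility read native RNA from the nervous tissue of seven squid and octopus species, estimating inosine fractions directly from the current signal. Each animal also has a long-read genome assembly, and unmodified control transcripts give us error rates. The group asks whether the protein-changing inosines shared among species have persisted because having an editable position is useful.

Reading inosine directly changes the measurement, but the evolutionary problem remains. I could dismiss edits that recreate ancestral residues as repairs, yet useful editing would also favour residues already proven tolerable. Nor does a novel residue rule out G being better today. I'll retain everything and ask how much replacement by G must occur if editability is worth nothing.

First I'll use the controls to check that low inosine fractions are real, because my bound depends on them.

For each path from ancestor to living species, I'll exclude that species from both editing inference and alignment conservation filters. A genomic G leaves no inosine to detect. Two other species must show editing, including one descendant of the ancestor, and I'll use their mean level.

Next come four tallies: N recoding and S synonymous sites above 10%, and Nw and Sw below 5%. Taking weak sites to prefer A, with stronger unwanted editing purged at least as effectively, I get a ceiling of NA = S × Nw/Sw preferring A. At least NG = N − NA must prefer G.

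Ancestral adenosines retained in two other species supply the background A-to-G rates, nonsynonymous RN and synonymous RS. Favoured Gs should fix at least neutrally, so I expect no fewer than NA × RN + NG × RS replacements.

Each simulation will sample all rates normally with binomial variance, then sample NA and the two replacement counts as Poisson variables. The proportion of totals no greater than my observation gives P. The share of N that I must make unchangeable to match the median to my observation estimates the adaptive fraction.

Labs disagree even on whether these sites become G faster or slower than synonymous edited ones. I must therefore vary species sampling and the ancestral editing criterion separately. I'll also change trees and cutoffs, and recalculate backgrounds within edited genes, over 200 bases from recoding sites. Short paths may be uninformative, overlapping ones aren't replicates, and any conclusion covers only strong, shared sites as a group.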